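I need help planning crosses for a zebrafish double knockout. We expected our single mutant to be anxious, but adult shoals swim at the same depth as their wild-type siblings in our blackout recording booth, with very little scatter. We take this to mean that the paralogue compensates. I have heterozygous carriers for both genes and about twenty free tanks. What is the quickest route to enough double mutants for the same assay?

Retest the single mutant in an uncovered tank in the middle of the room before committing those tanks. Your compensation argument rests on a booth result, and an enclosure can hide even severe bottom-dwelling without shifting wild types.

Film fresh shoals of both genotypes there and in the booth, matching tank, water depth and, where possible, brightness. Compare genotypes in each vertical third, counting each shoal once. The frequency of such masking is unknown, but a difference in the open would overturn your premise. If both settings exclude a meaningful effect, start the crosses.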